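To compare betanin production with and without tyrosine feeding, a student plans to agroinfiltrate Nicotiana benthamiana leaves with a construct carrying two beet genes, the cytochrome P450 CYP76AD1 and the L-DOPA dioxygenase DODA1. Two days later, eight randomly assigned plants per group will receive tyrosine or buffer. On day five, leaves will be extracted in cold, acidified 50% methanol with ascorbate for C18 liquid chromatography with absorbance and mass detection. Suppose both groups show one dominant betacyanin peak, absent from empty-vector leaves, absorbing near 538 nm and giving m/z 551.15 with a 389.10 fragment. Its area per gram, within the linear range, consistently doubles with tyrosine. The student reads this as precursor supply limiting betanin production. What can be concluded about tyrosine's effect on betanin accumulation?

Let's start with the tyrosine. CYP76AD1 turns it into L-DOPA and then cyclo-DOPA, while DODA1 opens L-DOPA to give betalamic acid. Those two products condense to betanidin, which would appear at m/z 389. Some material could drain into yellow betaxanthins or oxidation products, but that wouldn't create a false increase in this peak.

Could handling do it? The plants are randomised, buffer controls for the second treatment, and cold, acidified extraction with ascorbate protects both groups alike. The response is linear and empty-vector leaves lack the peak, so I believe the doubling.

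Now, getting from 389 to 551 takes a hexose, and betanin specifically has glucose on the 5-hydroxyl. What puts it there? Beet uses a glucosyltransferase, but this construct doesn't include one. The sugar must be added by a host enzyme, whose positional preference we haven't established. If it acts on cyclo-DOPA or betanidin at the 5 position, we get betanin. If it glucosylates the neighbouring 6-hydroxyl, we get gomphrenin I.

Would we notice the difference? Both give 551.15, both lose the sugar to leave 389.10, and both absorb close to 538 nm. Isobetanin, the C15 epimer, fits too. Retention on C18 can distinguish them, but no reference is mentioned, and a single dominant peak doesn't tell us which one we have. It may well be betanin, but if it is the 6-glucoside, the student would be reporting a doubling of the wrong compound.

That is cheap to settle. I'd run red beet extract, which supplies betanin and isobetanin, alone and co-injected with extracts from both groups, on a gradient shallow enough to separate the isomers.

So for now, tyrosine feeding doubles the accumulation of a betacyanin consistent with a betanidin monohexoside, which supports precursor supply limiting that pigment under these conditions. I'd call it an effect on betanin only once the peak co-elutes with the beet betanin.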